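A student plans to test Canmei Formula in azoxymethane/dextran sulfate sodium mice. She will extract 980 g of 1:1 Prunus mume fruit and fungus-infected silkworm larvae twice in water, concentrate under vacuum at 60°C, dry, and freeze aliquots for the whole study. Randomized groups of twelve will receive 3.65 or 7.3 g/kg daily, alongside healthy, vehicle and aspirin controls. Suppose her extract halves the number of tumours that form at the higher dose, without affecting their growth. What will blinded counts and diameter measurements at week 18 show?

We can first ask whether the preparation changes during the study. Fruit and infected larvae vary between lots, but she makes one batch and freezes dried aliquots. Any changes at 60°C affect all doses alike, and frozen storage is unlikely to cost much potency. Batch variation matters mainly for repeating the work.

Next we check supply. With twelve 25 g mice at each dose, we use roughly 3.3 g daily, or 410 g over 18 weeks. If doses mean raw-material equivalents, as is common for such formulas, 980 g is ample. If they mean dried extract, a rough yield of 20 to 30% gives only 200 to 300 g, so she should confirm the basis before starting.

Could the counts saturate as tumours merge? Taking roughly ten tumours of 3 mm diameter, we cover about 70 mm² of some 300 mm² of distal colon. Some will touch, slightly lowering control counts and raising their diameters, but hiding a twofold difference would require extensive confluence.

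With dosing maintained, we should therefore see about half as many tumours in the high-dose group as in vehicle controls, perhaps five versus ten per mouse, with similar diameter distributions. Summed tumour burden should also roughly halve, because there are fewer tumours. Healthy controls should have essentially none, while the supposition doesn't fix the low-dose or aspirin results.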